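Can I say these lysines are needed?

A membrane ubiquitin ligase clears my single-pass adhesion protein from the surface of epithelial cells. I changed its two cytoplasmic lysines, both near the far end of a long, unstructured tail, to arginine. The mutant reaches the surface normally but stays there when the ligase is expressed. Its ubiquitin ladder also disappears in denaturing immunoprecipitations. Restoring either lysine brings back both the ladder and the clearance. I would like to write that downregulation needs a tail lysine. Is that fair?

Best answer: Yes, that is a fair reading.

Resistant mutants can mislead when the substitutions lie in the transmembrane helix. Even a conservative change there can obstruct a ligase that has no need for the original side chain. Before claiming that such a helix is required, you would replace all of it with something featureless, such as polyvaline, and see whether downregulation survives.

Your changes are at the far end of the tail, and the helix and its flanks are native in every construct. You removed the amino groups to which ubiquitin is normally attached, the modification disappeared, and either lysine restored it. A helix replacement would add nothing to that argument.

Go ahead and quantify each construct as 1 − (log P − log B)/(log M − log B), using geometric mean surface staining with ligase (P), without ligase (M) and in cells lacking your protein (B). Show those values beside the blots, and state that downregulation needs at least one tail lysine, most likely as the ubiquitin acceptor.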